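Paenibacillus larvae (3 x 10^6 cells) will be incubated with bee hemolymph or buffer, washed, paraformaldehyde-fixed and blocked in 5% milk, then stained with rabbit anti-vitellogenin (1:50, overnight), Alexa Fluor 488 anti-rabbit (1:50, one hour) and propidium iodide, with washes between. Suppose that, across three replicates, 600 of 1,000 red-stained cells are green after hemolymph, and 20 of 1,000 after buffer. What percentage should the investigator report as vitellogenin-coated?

The secondary antibody is concentrated at 1:50, which raises the possibility of it sticking directly to fixed bacteria. However, the buffer-treated cells received the same fixation, blocking and antibodies, and only 20 of 1,000 turned green. Direct sticking, together with autofluorescence and primary antibody cross-reaction with the bacteria, therefore accounts for about 2%, far too little to explain the thirtyfold increase after hemolymph. Propidium iodide enters fixed cells, so the red count is a suitable denominator. The investigator should report that 60% of cells were vitellogenin-coated after hemolymph incubation, against a 2% buffer background (about 58% after subtraction), along with the spread across the three replicates.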